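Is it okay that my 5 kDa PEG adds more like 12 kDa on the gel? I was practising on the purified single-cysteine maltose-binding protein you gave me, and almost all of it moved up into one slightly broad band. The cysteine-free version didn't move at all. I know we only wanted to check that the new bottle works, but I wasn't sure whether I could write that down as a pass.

Yes, write it down as a pass. A 5 kDa PEG commonly adds an apparent 10 to 15 kDa on SDS-PAGE, because it is bulky, heavily hydrated and doesn't bind SDS the way a protein does. The band is slightly broad because the PEG contains a range of chain lengths.

Nearly complete conversion shows that the maleimide is active, a single shifted band fits one PEG per protein, and the unchanged cysteine-free control shows that labelling is specific. There's no need to repeat it.

To finish up:

1. Save the gel image with the lot number, labelling conditions and gel percentage, since the apparent shift varies between gel systems.
2. Record something like "New 5 kDa PEG-maleimide passed, with near-complete labelling of single-cysteine MBP, an apparent shift of about 12 kDa and no shift of the cysteine-free control."
3. Store the powder dry and dark at minus 20 °C, ideally in small portions. Let it reach room temperature before opening, and make solutions just before use, because water gradually inactivates the maleimide.
4. Freeze a few aliquots of both proteins, so you can quickly check the reagent if an experiment ever fails.

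When you move on to real samples, expect a similarly oversized shift, and run a lane without PEG alongside to identify the unmodified band.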